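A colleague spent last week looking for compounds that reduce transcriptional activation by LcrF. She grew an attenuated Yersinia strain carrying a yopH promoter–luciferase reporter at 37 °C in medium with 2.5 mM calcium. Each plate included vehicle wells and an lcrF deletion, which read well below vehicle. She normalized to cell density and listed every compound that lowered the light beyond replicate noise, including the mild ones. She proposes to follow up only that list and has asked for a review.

Retest the listed compounds in a dose series with the same reporter, since her selection is sound. Express inhibition as 1 − (L_compound − L_deletion)/(L_vehicle − L_deletion), where L is luminescence divided by cell density.

Selecting on a yop reporter causes trouble when the aim is to find modest secretion inhibitors in low calcium. Those compounds reach the promoter only through feedback, which seems to require a strong block, so they can leave the light unchanged. Such a project needs secretion measured for every compound.

Her plates contained 2.5 mM calcium, where secretion feedback is off, and she is looking for effects on transcription itself. The reporter therefore reads the process she cares about, with no feedback threshold to cross. The lcrF deletion shows that there is room to see a decrease, and there is no reason to rescreen the library for secretion.

The usual follow-up applies. She should exclude toxicity and luciferase inhibition, test an unrelated promoter, and check virulence plasmid copy number before investigating whether any hit acts on LcrF itself.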